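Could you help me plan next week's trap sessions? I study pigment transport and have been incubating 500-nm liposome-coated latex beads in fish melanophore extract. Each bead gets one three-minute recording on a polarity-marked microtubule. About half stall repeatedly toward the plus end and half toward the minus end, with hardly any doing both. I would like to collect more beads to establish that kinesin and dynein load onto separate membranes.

Spend the week retesting individual beads. Your split could arise even if every bead had both motors, because each recording samples the small patch touching the microtubule. More beads or longer recordings will not settle that, and membrane fluidity cannot be trusted to help.

1. Keep the same bead size, wait about 45 seconds for activity, and record a few stalls.
2. Raise the bead well clear, turn the trap off just long enough for tumbling, and keep it in sight.
3. Catch it and record on the same microtubule. Opposite stalls establish both motors.
4. Aim for six active placements. With your even split, that leaves about a 3% chance of missing a motor, assuming similar beads and independent placements.

Separate loading predicts no reversals, whereas universal shared loading predicts that about half will reverse on the first retest. Your extract may behave differently from others, so let that rate decide.

Finally, add ciliobrevin. Beads with concealed kinesin should stay motile and head plus-ward. Tug on any that freeze, since a stuck bead cannot demonstrate absence.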